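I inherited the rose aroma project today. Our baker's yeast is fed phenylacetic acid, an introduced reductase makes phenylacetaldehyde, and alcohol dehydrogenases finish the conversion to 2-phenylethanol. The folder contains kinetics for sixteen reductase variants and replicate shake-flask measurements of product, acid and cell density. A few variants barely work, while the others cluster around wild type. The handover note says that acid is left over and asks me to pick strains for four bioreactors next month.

My instinct is to sort by speed, but what would that acid look like if the enzyme were already too fast? Phenylacetaldehyde is reactive. Any surplus could damage the cells, and yeast can oxidize it back to acid, wasting the ATP and NADPH that made it. I would see leftover acid either way. The flasks can't settle this, since their flux may never overwhelm the dehydrogenases. Above all, then, I need a really slow enzyme in one reactor.

I'll start by dropping variants that grow badly or whose titers fall well below wild type, judged against the replicate scatter. Extra acid won't count against anyone.

For those left, I'll work out v = kcat × S/(Km + S) at low, middling and high S and divide by the wild-type value. I'm guessing at intracellular S, so I'll list relative kcat/Km alongside.

My four strains will be wild type, the least active survivor, the highest flask producer, and whichever fills the largest hole in the activity range. If the titers are all tied, I'll still keep that spread.

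I need time courses of alcohol, acid and biomass, plus aldehyde if we can assay it. Should lower activity give both denser cultures and better conversion, I'll suspect overload and test it separately by putting wild type behind a weaker promoter.

Before any new mutations, the winner gets replicated and taken into fed-batch, where it could still stall. If it does, I'll look at the downstream dehydrogenase and its cofactor. An NADH-dependent enzyme might ease demand on NADPH, and the benefit might appear only during feeding. I won't assume that more NADPH-dependent enzyme or NADPH regeneration helps, since either can backfire.

The case for slow variants rests on little evidence, so this is a test. If stronger expression turns out to lift reactor titer without hurting growth, I'll go back to the fast ones.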